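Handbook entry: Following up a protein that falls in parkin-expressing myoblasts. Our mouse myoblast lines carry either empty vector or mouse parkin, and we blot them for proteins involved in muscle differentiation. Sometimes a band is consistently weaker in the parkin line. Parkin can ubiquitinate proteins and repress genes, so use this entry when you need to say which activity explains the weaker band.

1. Fuse a nuclear export signal (NES) to the N-terminus of wild-type parkin. This moves an intact ligase away from DNA. Catalytic-cysteine mutants can lose repression too, making a repressed target look degraded.

2. Compare the fusion with empty vector (EV) and wild type (WT). Titrate WT to match it, because low expression mimics lost function.

3. Confirm nuclear depletion by imaging and fractionation. Check that the fusion still lowers a known cytoplasmic substrate, since tags can alter activity.

4. Measure target mRNA in every line. Separation requires that any repression by WT disappear with the fusion.

5. From normalized bands, calculate R = (EV − NES)/(EV − WT). Values near zero support repression. Values near or above one mean a cytoplasmic mechanism suffices, although WT may also repress. Intermediate values suggest both mechanisms or incomplete export.

6. Corroborate with promoter occupancy, ubiquitination and half-life assays, because export would also remove nuclear degradation.

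Evidence for this approach is narrow, so repeat steps 3 and 4 for each new myoblast line.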